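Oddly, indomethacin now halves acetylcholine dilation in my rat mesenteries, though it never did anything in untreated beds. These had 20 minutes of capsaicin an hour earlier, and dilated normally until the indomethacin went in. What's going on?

Most likely, capsaicin has suppressed the NO component and prostanoids are now making up the difference. Capsaicin releases a surge of CGRP, which can inhibit endothelial NO production well beyond washout. Untreated beds have enough NO and endothelium-dependent hyperpolarization to hide cyclooxygenase blockade, whereas yours would look normal only until that backup was removed.

I'd test it in this order:

1. Give capsaicin-treated beds indomethacin's vehicle at the same time point, to exclude rundown or solvent effects. Match preconstriction, since indomethacin can lower tone and shrink the apparent dilation.
2. Compare 100 µM L-NAME, 10 µM indomethacin and both in treated and control beds, allowing 45 minutes for each. I'd expect L-NAME to lose much of its effect after capsaicin. Judge that with indomethacin present, since NO synthase blockade beyond an hour can itself recruit prostanoids.
3. Apply CGRP8-37 (300 nM to 1 µM) from 15 minutes before and throughout capsaicin. If that prevents the indomethacin sensitivity, released CGRP is the trigger.

If L-NAME works as well as ever, weakened hyperpolarization is the next candidate, so compare the dilation remaining with both inhibitors present. Acetylcholine-stimulated cGMP and perfusate 6-keto-PGF1α would show more directly whether NO has fallen and prostacyclin has risen.

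If you only wanted to remove sensory nerve effects, a CGRP antagonist alone is cleaner, because normal dilation after capsaicin doesn't guarantee a normal endothelium. Any other dilation lost in these beds could reflect missing NO as well as silenced nerves.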